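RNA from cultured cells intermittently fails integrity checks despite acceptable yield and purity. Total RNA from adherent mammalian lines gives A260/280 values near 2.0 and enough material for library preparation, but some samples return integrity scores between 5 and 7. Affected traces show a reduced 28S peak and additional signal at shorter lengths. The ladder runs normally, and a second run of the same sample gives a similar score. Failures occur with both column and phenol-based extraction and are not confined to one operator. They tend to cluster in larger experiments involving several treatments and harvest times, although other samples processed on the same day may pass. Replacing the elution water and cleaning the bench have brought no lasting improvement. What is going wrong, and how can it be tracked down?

The likeliest causes are delays during large harvests and rRNA breakdown caused by the treatments themselves. Absorbance cannot detect either, and the repeat runs argue against an instrument fault.

Consider these causes:

- Cells may be sitting in PBS, trypsin or pellets. Handle one or two plates at a time, lyse directly in the dish, and freeze lysates at -80 °C.
- Some treatments or late harvests may contain dying cells that degrade their own rRNA, often producing a smear that looks like handling damage but grows with dose and time. Harvest earlier, lower the dose or avoid overgrowth.
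- Dense wells may overwhelm the lysis reagent. Scale up its volume, homogenise promptly, and add fresh reducing agent where specified.

First, sort existing scores by processing order, treatment and confluence. Then take replicate control wells and wells given a suspect treatment, lysing half immediately and half after your longest realistic delay. Extract them in random order. Failure only after waiting implicates handling, while failure in immediately lysed treated cells implicates biology. Carry known intact RNA through the extraction too, and replace the reagents if it degrades. If treated samples show a few sharp extra peaks, test those cultures for Mycoplasma by PCR, since infection can give that pattern, as can apoptosis.

If the damage comes from the treatment or samples are irreplaceable, scores of 5 to 7 usually work with rRNA depletion libraries. Use that method for the whole experiment, because poly(A) selection biases coverage in degraded samples.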